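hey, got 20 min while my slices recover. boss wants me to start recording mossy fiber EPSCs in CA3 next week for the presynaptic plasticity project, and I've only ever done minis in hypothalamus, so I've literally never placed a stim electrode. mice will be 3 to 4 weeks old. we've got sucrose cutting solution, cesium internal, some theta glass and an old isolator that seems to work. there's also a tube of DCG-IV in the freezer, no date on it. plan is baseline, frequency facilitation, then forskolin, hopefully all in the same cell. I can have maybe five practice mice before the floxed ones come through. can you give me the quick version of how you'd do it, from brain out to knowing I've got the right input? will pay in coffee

Cut 300 to 350 µm transverse hippocampal slices in ice-cold sucrose, recover for 30 minutes at 34 °C, then hold at room temperature. CA3 is fragile, so be quick and gentle.

Fill theta glass with ACSF and place it in stratum lucidum, the clear band beside the pyramidal layer, about 100 to 200 µm toward the dentate from your cell. Hold at −70 mV with 2 to 5 mM QX-314 in the internal and 50 µM D-APV in the bath. Give 100 µs pulses, starting near 10 µA, and hunt with pairs 50 ms apart, moving the electrode before raising the current. You want a fast rise, consistent short latency and a paired-pulse ratio around two or more. If you block inhibition, 4 mM each of calcium and magnesium helps limit bursting.

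Record ten minutes at 0.05 to 0.1 Hz, then 1 Hz for a minute, expecting at least threefold facilitation. Let it recover, then apply 10 to 50 µM forskolin for 15 minutes. Finish with 1 µM DCG-IV, where 80% block or more is the usual mossy fiber criterion.

Order fresh DCG-IV today, or weak block will be uninterpretable. Spend two mice finding the input and testing DCG-IV without forskolin, which can reduce the block, and three on the full protocol, watching series resistance throughout.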